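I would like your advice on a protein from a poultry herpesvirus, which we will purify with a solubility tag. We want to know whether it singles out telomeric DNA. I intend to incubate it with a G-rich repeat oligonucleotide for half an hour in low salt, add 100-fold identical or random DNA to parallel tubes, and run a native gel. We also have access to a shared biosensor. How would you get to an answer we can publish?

A quick verdict of "nonspecific," based on both competitors clearing the band, could miss a strong preference. Purified human herpesvirus 6B U94 gives that gel pattern. Yet on a surface plasmon resonance sensor it has no detectable affinity for a scrambled strand and binds the C-rich strand about 100 times more tightly than the G-rich one. Plentiful competitor and a weaker probe may conceal selectivity, or long incubation in low salt may permit real nonspecific binding. Your protein needs its own comparison.

1. Obtain biotinylated G-rich strand, C-rich strand, duplex, and scrambles matched for length and composition. This panel matters more than the instrument.
2. Load about 60 response units of each.
3. In 0.1 M NaCl, inject a blank and 50, 100, 200, 400 and 800 nM protein, with three minutes on and ten off. Run the tag alone too.
4. Fit plateau responses against concentration, or fit the kinetics, adjusting the range to bracket each dissociation constant.

Publish the apparent affinity ratios with their buffer conditions, and base any claim about specificity on those.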